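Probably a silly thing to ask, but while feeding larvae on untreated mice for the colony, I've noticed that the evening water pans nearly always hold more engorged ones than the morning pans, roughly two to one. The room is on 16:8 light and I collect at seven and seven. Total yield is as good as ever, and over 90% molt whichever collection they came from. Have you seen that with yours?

I don't keep a colony myself, but what you describe is well known, and nothing is wrong. Engorged ticks tend to detach on a daily rhythm, set largely by the light cycle and partly by the host's activity. The timing varies with species, but daytime drop-off fits with mice resting during the day, which in the wild would tend to leave fed larvae in or near the nest.

Your collections are both twelve hours apart, so the difference isn't down to one pan sitting out longer. With normal yield and over 90% molting from both, there's no reason to change the lights or your schedule, and you can keep pooling them for the colony. If anything, make the evening collection the one you never run late for, since that's when the most larvae are waiting in the water.

The rhythm only matters if you later compare feeding duration or drop-off between experimental groups. In that case, infest every group at the same time of day and keep the lighting and collection times fixed, so a timing difference doesn't look like a treatment effect.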